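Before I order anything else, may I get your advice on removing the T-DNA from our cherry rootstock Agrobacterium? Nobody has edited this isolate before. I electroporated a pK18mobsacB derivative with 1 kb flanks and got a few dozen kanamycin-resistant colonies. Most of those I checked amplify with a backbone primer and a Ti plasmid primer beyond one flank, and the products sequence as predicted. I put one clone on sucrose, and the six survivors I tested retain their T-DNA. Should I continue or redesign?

Continue with the construct you have. Redesign is called for when a strain yields no true integrants, since counterselection then has nothing to work on. A replicating donor with two color markers is meant for that case. Your sequenced junctions join the backbone to DNA outside the cloned flank, so your isolate makes the first crossover readily.

An integrant can loop the vector out through either arm. Leaving by the arm it entered restores the original locus, while leaving by the other removes the T-DNA. These outcomes are often uneven, and six colonies from one clone say little.

1. Choose three or four verified integrants, including entries through each arm if available.
2. Grow them overnight without kanamycin and plate dilutions on sucrose.
3. Patch a few dozen survivors onto plates with and without kanamycin, keeping the sensitive ones.
4. Look for the short deletion product using primers outside both flanks, and confirm that an internal T-DNA product is absent.
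5. Sequence a candidate's genome, check for galls with the parent as a positive control, and assay DNA delivery separately.

This route also gives you a scarless deletion with no marker to remove.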